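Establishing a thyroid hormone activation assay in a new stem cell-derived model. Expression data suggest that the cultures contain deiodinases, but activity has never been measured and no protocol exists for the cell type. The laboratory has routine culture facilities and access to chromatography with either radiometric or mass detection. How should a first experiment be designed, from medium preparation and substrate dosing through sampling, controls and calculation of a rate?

Start with an intact-cell time course using outer-ring 125I-T4, purified that day on LH-20. Prepare serum-free medium with 0.1% BSA and 100 nM selenite, and equilibrate cultures for two days.

Dose triplicate wells with 1 nM T4 containing about 200,000 cpm/mL. Sample at 0, 3, 8 and 24 hours, extract the final cells, and resolve iodide, T2, T3, rT3 and T4. Include cell-free blanks, DIO2-expressing cells, 100 µM iopanoic acid, 1 mM PTU to identify DIO1, and labeled T3 to reveal DIO3.

Within the linear range, multiply the blank-corrected T3 fraction by pmol T4 supplied, double it because half the label leaves as iodide, and divide by hours and mg protein.

If signal is weak or absent, assay sonicates with 20 mM DTT and unlabeled T3 to compete for DIO3. For precursor-rich cerebral organoids, start with sonicates, since medium can lack T3 despite active DIO2, possibly because the cells retain it. Choose LC-MS/MS for unlabeled metabolites, omitting the doubling.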